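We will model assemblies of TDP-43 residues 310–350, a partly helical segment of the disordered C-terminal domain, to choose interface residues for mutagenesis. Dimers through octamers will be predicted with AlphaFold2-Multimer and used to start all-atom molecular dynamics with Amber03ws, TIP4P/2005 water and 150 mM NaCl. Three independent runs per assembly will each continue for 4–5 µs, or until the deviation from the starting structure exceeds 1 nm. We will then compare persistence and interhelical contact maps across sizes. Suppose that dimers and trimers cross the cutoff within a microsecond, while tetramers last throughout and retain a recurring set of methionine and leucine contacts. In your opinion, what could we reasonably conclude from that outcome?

Let's start with what these runs measure, which is how long a predicted arrangement survives in this force field. We see small assemblies drift within a microsecond and tetramers hold for at least four times longer, in three runs each.

Could the force field's helix content produce that difference? Too much helix could prop up a bundle, and too little could melt a real dimer. But Amber03ws with TIP4P/2005 was designed to balance helix and coil while avoiding overly sticky disordered proteins, so it suits this fragment. Every assembly also shares the same parameters. A modest bias would shift lifetimes, whereas changing our residue choices would probably require the helix to form in the wrong place or present a different face. That seems unlikely, and we can cheaply compare per-residue helicity with NMR shifts.

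Next, what does crossing 1 nm mean? Flexible ends or sliding helices can trigger it without dissociation, so we should check the helical core and interchain contacts before saying that dimers fall apart. That affects how we describe the small assemblies, but it doesn't erase the contacts retained in tetramers.

Finally, we inherit the packing from AlphaFold, and a larger bundle buries more hydrophobic surface per chain, so it can stay trapped for microseconds without dominating in solution. This matters greatly for assigning stoichiometry, but much less for nominating residues to test.

We can reasonably conclude that the predicted tetramer is more persistent than the predicted dimers and trimers under these conditions, and that its methionine and leucine packing is a plausible interface. We haven't established the equilibrium oligomer size. We should go ahead and mutate the most persistent contacts, prioritising any that recur in larger assemblies, include outward-facing positions as controls, and measure both association and helicity to separate lost packing from lost helix.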